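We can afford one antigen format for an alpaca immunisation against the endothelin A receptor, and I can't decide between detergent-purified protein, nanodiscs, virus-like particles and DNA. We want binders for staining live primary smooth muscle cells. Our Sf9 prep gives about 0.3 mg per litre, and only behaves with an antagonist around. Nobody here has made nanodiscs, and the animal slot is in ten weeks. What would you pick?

I'd pick DNA. The alpaca's own cells will display receptor in a native membrane, without antagonist and with the extracellular face exposed, which is what you need to stain. The plasmid is also easily ready in ten weeks. The drawback is that titres are often low, so delivery and selection matter.

Use codon-optimised, full-length receptor in a CMV or CAG vector, and confirm surface expression in HEK293 cells first. Order about 10 mg of endotoxin-free plasmid now. A typical schedule is four to six doses of 1 to 2 mg, two to three weeks apart, given intradermally with electroporation or by jet injection. If the budget stretches, finish with one or two boosts of about 20 million transfected cells, ideally camelid cells to limit background.

The other formats rank as follows:

- Virus-like particles are my choice if the facility can only offer needle injection, or your slot is too short for the DNA schedule. They present the right face but also raise antibodies to host proteins, so order empty particles for depletion.
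- Nanodiscs would make sense with a stable prep and an experienced collaborator, but learning on your yield in ten weeks is a gamble.
- Detergent-purified protein comes last, as it may unfold after injection and favours intracellular or antagonist-dependent binders. It is better suited to finding structural chaperones.

Follow the response by flow cytometry on transfected and parental cells, comparing with preimmune serum. A weak shift after four doses is a reason to boost, but can still yield a useful library.

Pan on live cells without antagonist, alternating CHO and HEK293 backgrounds and depleting on parental cells, then counterscreen against the endothelin B receptor. Test hits on early-passage smooth muscle cells, because receptor levels can fall in culture, and confirm expression with an endothelin-1 calcium response blocked by BQ-123 so that you can trust a negative stain.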